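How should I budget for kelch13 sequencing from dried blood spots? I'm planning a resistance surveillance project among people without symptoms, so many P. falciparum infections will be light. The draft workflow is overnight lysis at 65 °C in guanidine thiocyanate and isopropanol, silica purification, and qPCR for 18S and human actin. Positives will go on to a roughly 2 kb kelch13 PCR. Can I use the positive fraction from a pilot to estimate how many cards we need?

Yes, once you shorten the lysis. Overnight treatment in that buffer makes low-density parasite DNA undetectable while strengthening actin. Your pilot could undercount infections with no warning from the host control, and missed infections would never reach sequencing. The loss is known from one cultured strain in laboratory-made spots and its cause is unknown. It isn't established in field samples, but I would plan against it.

Make 3 M guanidine thiocyanate with a carefully measured 16.7% isopropanol by volume. At 65 °C, give screening punches one hour and kelch13 punches two, as the longer target benefits from the extra hour. Purify immediately, and keep cards dry until you have time to finish.

Run a weak positive spot and a blank with every batch. Reject negatives if either that positive or the sample's own actin fails. If any cards end up lysed overnight, clear positives with clean blanks still count, but negatives need fresh punches.

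Then divide the number of sequences you need by the fraction of pilot cards yielding usable sequence under these conditions, add a margin for sampling error, and budget for that many cards.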